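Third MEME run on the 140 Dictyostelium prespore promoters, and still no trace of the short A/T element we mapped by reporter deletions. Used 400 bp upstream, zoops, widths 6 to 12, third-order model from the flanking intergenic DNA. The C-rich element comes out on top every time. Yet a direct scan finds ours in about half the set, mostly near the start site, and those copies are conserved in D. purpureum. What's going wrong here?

Most likely your background model is hiding the element. In DNA this rich in A and T, a short A/T word looks unsurprising, and a third-order model of the flanking DNA explains much of it away, while anything C-rich stands out. MEME's default objective also ignores position, which is one of your best clues. Its absence from the output doesn't undermine your deletions.

Rerun MEME changing only the background, using one built from all Dictyostelium promoters, and pool the candidates from both runs. Those promoters are also very A/T rich, so this may change little. Compare a zero-order and a uniform background too, though expect homopolymer runs to crowd in. Request ten motifs and repeat with the C-rich sites masked, although masking alone may not be enough.

I would also cut the search to the 100 to 150 bp where your hits concentrate and run STREME at widths 5 to 10, using the same window from a thousand or so expressed, non-prespore genes as controls. Align on transcription starts where you can, since variable leader lengths blur the position. Search the given strand alone if your copies share an orientation.

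The second possibility is that the element is real but common to promoters generally, perhaps as part of the core promoter. Deleting it would then reduce expression without it being prespore specific. The third is that many scan hits are chance matches, with only the proximal, conserved copies being functional. Hitting half the set is easy at this composition, so compare their conservation with that of other A/T words at similar distances.

The quickest way to separate these is to test your motif directly, using SEA for enrichment and CentriMo in local mode for position, on equal-length prespore and control promoters. A stronger peak in prespore genes means discovery was the problem. The same peak in both suggests a general promoter element, and no peak or enrichment suggests mostly chance matches. Test it and any new candidates against dinucleotide-preserving shuffles too, since a generic background can reward composition alone.

Also check the spacing between your element and the C-rich one, since they may work together.

If the statistics stay ambiguous, make substitutions that preserve length and A/T content in two or three conserved copies, and assay both reporter level and cell-type pattern.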